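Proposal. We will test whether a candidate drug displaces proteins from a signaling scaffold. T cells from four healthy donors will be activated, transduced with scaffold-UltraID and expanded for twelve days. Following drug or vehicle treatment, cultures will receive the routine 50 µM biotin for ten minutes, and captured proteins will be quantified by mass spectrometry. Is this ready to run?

Review. The comparison depends on an assay strength inherited from other material. Weaker responders can remain at baseline under such settings. Clusters of the beta form of CaMKII, for instance, mostly escape a spin that pellets the alpha form, probably because they are smaller or looser, so the enzyme seems not to cluster.

Here even vehicle samples could be at baseline, leaving no signal to reduce, and an effective drug would look useless.

Please revise first. That cell-line pulse can fail in expanded primary T cells. Pilot 500 µM biotin for 16 hours, or about two hours for acute drug effects, in normal biotin-containing medium. Proceed once vehicle samples show known partners enriched over a GFP-UltraID control.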